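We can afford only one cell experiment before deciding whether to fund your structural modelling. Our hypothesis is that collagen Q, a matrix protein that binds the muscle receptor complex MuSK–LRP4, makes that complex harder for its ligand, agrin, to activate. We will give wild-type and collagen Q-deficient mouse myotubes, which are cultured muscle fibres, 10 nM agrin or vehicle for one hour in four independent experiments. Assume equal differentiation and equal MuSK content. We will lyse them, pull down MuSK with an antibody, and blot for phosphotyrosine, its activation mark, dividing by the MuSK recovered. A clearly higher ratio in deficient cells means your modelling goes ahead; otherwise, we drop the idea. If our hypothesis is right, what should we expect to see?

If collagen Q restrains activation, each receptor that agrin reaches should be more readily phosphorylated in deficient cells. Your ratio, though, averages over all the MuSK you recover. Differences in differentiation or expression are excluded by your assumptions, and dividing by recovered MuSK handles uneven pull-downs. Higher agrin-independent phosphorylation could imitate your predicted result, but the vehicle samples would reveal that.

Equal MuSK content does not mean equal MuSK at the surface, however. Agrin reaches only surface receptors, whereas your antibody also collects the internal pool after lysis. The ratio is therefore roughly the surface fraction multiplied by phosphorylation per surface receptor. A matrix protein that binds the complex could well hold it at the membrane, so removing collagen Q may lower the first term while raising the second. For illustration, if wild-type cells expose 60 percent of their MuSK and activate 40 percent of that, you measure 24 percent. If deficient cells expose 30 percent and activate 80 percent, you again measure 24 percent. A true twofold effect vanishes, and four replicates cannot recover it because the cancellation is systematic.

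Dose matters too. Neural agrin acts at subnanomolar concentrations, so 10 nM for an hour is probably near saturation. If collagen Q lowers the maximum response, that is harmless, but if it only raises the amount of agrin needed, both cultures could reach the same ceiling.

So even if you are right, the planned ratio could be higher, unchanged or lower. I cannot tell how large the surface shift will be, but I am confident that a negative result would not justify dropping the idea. When should the surface pool be measured, then? Activated receptors are often internalized, so after an hour of agrin, what remains outside may partly reflect the response itself. I need the amount available when agrin arrives, which means labelling cultures that have not been stimulated. With equal total MuSK, dividing your ratio by that surface amount, each relative to wild type, gives an index of activation per accessible receptor.

Within your one experiment, add parallel unstimulated dishes of each genotype, label them with membrane-impermeant biotin, and blot the captured material for MuSK. Include a lower agrin dose, around 0.3 nM, in the phosphorylation dishes to guard against saturation. Report overall phosphorylation, surface MuSK and the corrected index for every replicate. If your hypothesis is right, I would expect that index to be higher in deficient cells, at least at the lower dose. That would be reasonable grounds to fund the modelling, though it would not prove that collagen Q acts directly.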